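When you reconstitute type V-A CRISPR spacer integration from separately purified proteins, Cas1 stops Cas4 from cutting the pre-spacer's long 3′ overhangs. Mixing Cas4, Cas1 and Cas2 at once therefore gives no detectable integration of untrimmed pre-spacers, even with active proteins. Let Cas4 act alone first, which restores integration bands.

At 1 µM, Cas1 blocks detectable cleavage by 5 µM Cas4. It may inhibit Cas4 by binding it, or it may shield the DNA. Staging works either way.

Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Use about 10 nM of a 5′-labelled 27 bp duplex with the PAM complement in both 10-nucleotide 3′ overhangs. Incubate it with 5 µM Cas4 for 30 minutes at 18 °C. Add 1 µM Cas1, 10 µM Cas2 and 150 nM hairpin leader-repeat-spacer target, then incubate for 30 minutes at 30 °C. Stop with EDTA and proteinase K, and run denaturing PAGE.

Free Cas4 also degrades the substrate. If bands are weak, look for substrate loss on the gel, and if you find it, first try adjusting the Cas4 time or dose so that shortened DNA persists. Confirm integrase activity with a pre-trimmed pre-spacer, and use catalytically dead Cas4 to exclude contaminating nucleases. The bands could come from imprecisely shortened DNA, so sequence the junctions before claiming PAM removal or correct orientation.

A co-expressed, co-purified Cas4–Cas1–Cas2 complex at 75 ng/µl also gives bands, without a Cas4-only step. Give it 30 minutes at 18 °C with the pre-spacer before adding the target. This is not a like-for-like comparison with mixing separate proteins, because protein dose, subunit ratios and tags differ and could explain the benefit.

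The order effect holds for Francisella novicida U112 proteins, with the premature stop codon in cas4 repaired, in magnesium at 18–30 °C with a hairpin target. Check before relying on simultaneous mixing with manganese, at 37 °C or with plasmid targets. Pre-trimmed pre-spacers need no staging, and excess Cas4 or Cas4 pre-incubation degrades them. Inside E. coli, Cas4 still selects PAMs alongside Cas1, and in some type I systems it processes pre-spacers while bound to Cas1, so keep those proteins together.

For other type V-A orthologues, Cas4 first is the best bet, but check by running Cas4 cleavage with and without a Cas1 dilution series, beside staged and simultaneous integration reactions. Mix the proteins together if cleavage survives or requires Cas1, and examine the Cas4 dose, reductant and preparation if nothing is cut.

By default, give an untrimmed pre-spacer 30 minutes with 5 µM Cas4 alone, then add Cas1, Cas2 and the target.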